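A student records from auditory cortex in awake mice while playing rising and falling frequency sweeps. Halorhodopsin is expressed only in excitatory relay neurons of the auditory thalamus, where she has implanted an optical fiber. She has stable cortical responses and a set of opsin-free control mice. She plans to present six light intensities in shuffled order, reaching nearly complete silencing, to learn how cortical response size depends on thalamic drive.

**1. When can a power series compromise later trials?**

Strongly silencing cortical interneurons can release recurrent excitation and leave cortex persistently bursty and unresponsive. Such experiments call for stopping at the first clear firing increase, although the risk is unquantified and reports vary between labs.

**2. Does that apply here?**

No. Her opsin is in thalamic relay cells, so she is withdrawing excitatory input, which does not unleash recurrent excitation.

**3. How should she proceed?**

She should run all six intensities and plot response against power, checking light-off stability and her opsin-free controls as usual.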